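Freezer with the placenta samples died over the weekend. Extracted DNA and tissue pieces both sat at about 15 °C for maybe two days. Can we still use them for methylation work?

Yes, very probably. Methylation marks are chemically stable, and two days at 15 °C won't bother purified DNA. Use those extracts first, after mixing, spinning down and requantifying them.

The tissue is less certain because thawing releases nucleases, so expect some fragmentation. That rarely matters for pyrosequencing or short bisulfite amplicons, and arrays tolerate a moderate amount, but long-read sequencing could suffer. Pieces stored in RNAlater or ethanol should be fine. I wouldn't trust unpreserved pieces for RNA work.

Move everything to a working freezer, ideally at −80 °C, or extract straight away if the tissue is still thawed, to save another freeze and thaw. Test five or six pieces, including the worst looking, and run their DNA on a gel or TapeStation beside earlier extracts from the same placentas if you have them. If most of it is above about 10 kb, carry on as planned. A smear down to 1 kb or so is still workable with short-read methods. If it's mostly a few hundred bases, use amplicons under 150 bp or an FFPE protocol.

Record which samples warmed up, and spread them across plates with any unaffected ones. If this freezer held mostly cases or mostly controls, compare a few fresh and earlier extracts in your actual assay, so that storage can't pass for biology.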